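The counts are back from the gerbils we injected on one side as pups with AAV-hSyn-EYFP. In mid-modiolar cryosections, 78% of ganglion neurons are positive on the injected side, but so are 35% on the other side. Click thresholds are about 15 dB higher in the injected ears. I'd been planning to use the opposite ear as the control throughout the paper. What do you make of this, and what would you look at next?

The virus has most likely reached the other ear through the cochlear aqueduct and CSF, which is common in pups. That ear therefore can't be your expression-negative control, though it remains a useful unoperated comparison.

First image an uninjected animal with identical settings to exclude autofluorescence, then look for EYFP-positive cell bodies in the cerebellum and brainstem to confirm spread. Smaller, slower injections may reduce it.

The 15 dB loss could reflect surgical damage, middle ear scarring or, less likely, expression toxicity. Inspect the bullae, compare hair cell and neuron densities, and run tone ABRs and DPOAEs in any remaining animals. Check inner hair cells for EYFP too, since some capsids label them despite hSyn. Mid-modiolar sections catch few, so cut any spare cochleae at roughly 220 µm perpendicular to the modiolus to see them in rows.

For the paper, add uninjected and vehicle-injected littermates. A similar loss with vehicle implicates the procedure, while loss only with virus argues for lowering the dose.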